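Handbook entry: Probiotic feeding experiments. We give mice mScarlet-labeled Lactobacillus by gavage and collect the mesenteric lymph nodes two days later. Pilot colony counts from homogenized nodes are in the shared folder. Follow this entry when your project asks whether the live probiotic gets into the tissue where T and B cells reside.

1. Assign separate mice to plating and imaging, since each procedure rules out the other. Plating establishes viability, but bacteria on the capsule or in attached lymphatics can supply hundreds of colonies, even after trimming.
2. Keep adjacent tissue on imaging nodes so that outside bacteria remain countable.
3. Preserve the anatomy with 4% paraformaldehyde, then 30% sucrose, each for 24 hours at 4°C. Freeze and cut 10 µm longitudinal sections at several depths, taking more when pilot counts are low.
4. Stain B220, CD3 and nuclei to distinguish the zones.
5. Tile whole sections at about 40×, because central fields miss the margins. Score every intact bacterium as surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. This step decides whether entry occurred.
6. Examine mice fed unlabeled bacteria to exclude background, and colonies grown without selection to detect reporter loss.
7. Report each mouse's counts and the fraction in lymphocyte zones. Bacteria there, together with positive cultures, support live entry on that day.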